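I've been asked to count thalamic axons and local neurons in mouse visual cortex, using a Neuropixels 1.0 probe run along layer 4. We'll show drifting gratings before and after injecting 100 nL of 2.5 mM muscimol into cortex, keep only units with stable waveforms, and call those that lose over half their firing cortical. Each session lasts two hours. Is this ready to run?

The obvious worry is that the injection will shift the probe, but keeping only stable waveforms covers that. What bothers me is that whatever the drug removes gets credited to its intended target. When a silencing treatment also weakens a coupled process, that target collects the credit for both. Vascular physiologists meet this with capsaicin: used to disable sensory nerves, it also suppresses nitric oxide from the vessel lining, inflating the nerves' apparent share of dilation.

My coupled process is thalamic firing, which might depend on cortical feedback or be affected by GABA-A receptors on the axons. Neither explanation has been tested. If it drops, I'll count axons as cortical neurons.

So it isn't ready. Cortical muscimol can cut these axons' firing by about 80%, although labs disagree and I must check it here. I should look for units that keep firing while their neighbours are nearly silent, retaining roughly 0.2 of baseline against 0.02, with no fixed cutoff. I'll keep small, multipeaked clusters, average their raw waveforms across channels, and look for a second peak lasting over 1 ms on more than 10 channels. Units with both signs are putative axons. Then I'll inject tetrodotoxin (100 nL, 100 µM) into the visual thalamus, which should abolish their remaining spikes.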